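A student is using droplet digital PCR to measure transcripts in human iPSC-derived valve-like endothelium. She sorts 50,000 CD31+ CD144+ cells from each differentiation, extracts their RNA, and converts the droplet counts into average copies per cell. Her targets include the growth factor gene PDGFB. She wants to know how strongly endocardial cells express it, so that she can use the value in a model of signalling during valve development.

Suppose the tube holds N cells, of which a fraction f are vascular, since both subtypes pass her gate. If endocardial cells contain E copies each and vascular cells contain V, the total is N(1 − f)E + NfV. Dividing by N gives her measurement:

M = (1 − f)E + fV, so M/E = 1 + f(V/E − 1).

For illustration, f = 0.25 and V/E = 9 triple the answer. PDGFB is vascular-enriched, so her estimate runs high however precisely the droplets are counted.

Recovering E means driving f toward zero while retaining valve cells. Excluding CLDN5+ cells removes the vascular term. Requiring LEPR keeps chamber and valve endocardium, whereas requiring NPR3 would lose the valve portion.

She should thus collect live CD144+ LEPR+ CLDN5− singlets, using extracellular-epitope antibodies, fluorescence-minus-one thresholds and a live vascular control for CLDN5 staining. The CLDN5+ fraction supplies f and V.

Because the sort is only lightly validated, she should first confirm that ART4 is enriched and A2M depleted. The resulting E describes fetal-like, endocardial-enriched cells and is not specific to valves.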